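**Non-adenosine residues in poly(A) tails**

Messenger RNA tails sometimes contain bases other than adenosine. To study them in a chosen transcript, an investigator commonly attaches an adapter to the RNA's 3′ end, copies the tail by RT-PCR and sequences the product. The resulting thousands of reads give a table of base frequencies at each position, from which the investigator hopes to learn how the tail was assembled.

That table also reflects the preparation. Amplicons can show uridine matching adenosine at the first position where other methods detect little, and reanalysis cannot exclude a bias shared by every read. Before interpreting it, measure the same transcript and stage without adapter-anchored, gene-specific PCR, for example with a few dozen ribodepleted RNA-seq reads spanning the UTR–tail junction. At each position, divide uridines by tails reaching that position. Compare occurrence, frequency and location, and interpret only what agrees. Junction uridine can be genuine, but until confirmed it should be reported as possibly technical.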